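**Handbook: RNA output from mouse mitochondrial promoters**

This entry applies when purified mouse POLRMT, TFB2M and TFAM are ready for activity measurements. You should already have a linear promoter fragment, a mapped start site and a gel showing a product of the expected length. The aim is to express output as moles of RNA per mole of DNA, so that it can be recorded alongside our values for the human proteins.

The usual choice is an end-labeled dinucleotide primer, but on a repeated start it can slip or form dead ends. At the human light-strand promoter, which starts with three identical bases, it does both. There the +1 to +3 homopolymer works well, whereas the apparently anchored +2 to +4 trimer primes poorly. This ranking needs retesting in mouse.

1. Make the +1 to +3 RNA trimer, labeled on its 5′ phosphate, your first candidate. Identical bases are no reason to reject it.
2. Test it beside the alternatives. If the start is repetitive, supply the repeated nucleotide alone, because a ladder exposes slippage. Separately, supply each primer's next templated nucleotide to check extension.
3. Require full-length RNA with all four NTPs, because one addition may lead nowhere.
4. Titrate the best primer to a plateau so that it is not limiting. Titrate TFAM too, since excess can inhibit.
5. Stop reactions in the linear phase and retain free primer on the gel, because the calculation needs every count.
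6. Calculate primed transcripts per template as total primer concentration × run-off counts ÷ lane counts ÷ template concentration.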